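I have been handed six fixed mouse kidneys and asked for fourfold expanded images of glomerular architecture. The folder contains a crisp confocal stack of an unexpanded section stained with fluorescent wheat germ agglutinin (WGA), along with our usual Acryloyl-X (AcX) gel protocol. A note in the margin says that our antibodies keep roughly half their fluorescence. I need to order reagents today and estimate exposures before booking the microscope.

A quick estimate of 1/128 of the present brightness, from halving and dividing by 64, could be far too optimistic. That half belongs to antibodies. AcX attaches to amines, and WGA has so few lysines that much of it apparently washes away, however crisp my stack looks.

I will therefore order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye. After mild permeabilization, I will try the lectin at 10 µg/mL overnight, wash, and apply the streptavidin at 15 µg/mL overnight. It has to go in before gelation, because its job is to join the polymer and hold the pattern when the lectin leaves. I must keep free biotin out of my buffers. After washing come AcX, gelation and digestion. With the protease rinsed away, I will add 1 µM dye overnight, wash and expand.

These amounts are unvalidated, the precedent is mouse brain, and labs report mixed outcomes. My pilot will include a directly labeled section and one without WGA, since kidney is rich in endogenous biotin. Exposures will come from those expanded gels.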